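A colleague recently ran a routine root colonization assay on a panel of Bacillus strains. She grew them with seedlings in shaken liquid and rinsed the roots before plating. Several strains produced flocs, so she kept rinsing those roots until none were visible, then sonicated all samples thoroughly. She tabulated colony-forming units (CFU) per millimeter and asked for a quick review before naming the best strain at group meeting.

The ranking is not ready to present. Flocs clinging to a root can be part of a thick, easily sheared biofilm, so rinsing them away removes the population being measured. The strains most vulnerable to this loss also received the most rinses. Careful sonication does not help, because the missing cells were already in the waste.

The repeat needs a fixed, mild rinse and, above all, a test of whether a colonized plant can colonize another. Fragments that detach readily may help found new biofilms, which her present assay cannot detect.

She should inoculate two sets of at least six comparable seedlings per strain, with some spares, and incubate them for 48 hours. Every root then gets two slow dips in fresh medium and no more. Pictures of the spares, taken in the well and after dipping, will show which strains lose material.

The first set is harvested directly. Each seedling of the second goes intact into fresh medium with a sterile companion and no added culture. Keeping track of the two, she should shake them at about 90 rpm for 48 hours, then dip and harvest the companion.

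Each harvested root should be sonicated in 1 mL of saline until counts stop rising, with a microscope check for surviving clumps and chains. After plating, she should multiply colonies by the dilution factor and suspension volume, then divide by the product of plated volume and root length in millimeters.

Her slide should show both rankings of mean log CFU/mm. Agreement identifies the winner. Disagreement, together with visibly stripped roots, means that the direct counts are minimums and the companion counts deserve greater weight, although rinsing affects them as well. The basis for this advice is one Bacillus lineage whose losses were never quantified, so she should judge from her own pictures and avoid adjusting the old numbers.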